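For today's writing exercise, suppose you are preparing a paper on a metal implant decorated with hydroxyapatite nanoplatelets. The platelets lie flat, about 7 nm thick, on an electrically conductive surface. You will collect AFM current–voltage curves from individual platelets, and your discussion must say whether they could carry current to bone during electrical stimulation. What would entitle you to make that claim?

The customary argument credits any current to the platelet, since 7 nm is too far for tunnelling. But some instruments register current on insulators up to roughly 20 nm above the metal. This varies from lab to lab, with some limits far lower, so find yours. Measure insulating and conducting references of platelet height with an unchanged tip, force and substrate, noting tip height on every curve and verifying the tip on bare metal before and after. Claim conduction only where the references separate. If they overlap at 7 nm, leave the stimulation claim out.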